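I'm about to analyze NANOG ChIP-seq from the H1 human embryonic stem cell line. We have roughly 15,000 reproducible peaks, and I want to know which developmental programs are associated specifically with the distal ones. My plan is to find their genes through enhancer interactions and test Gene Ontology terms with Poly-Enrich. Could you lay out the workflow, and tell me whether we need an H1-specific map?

A pooled map will serve about as well as an H1-specific one. What matters most is how you handle NANOG peaks that have no recorded interaction. Your plan would omit them, and a map delivers a significant gain over nearest-gene assignment only when they are sent to the nearest gene.

1. Select peaks more than 5 kb from a transcription start site. Your question is specifically distal, so set promoter peaks aside. If you later ask about NANOG's overall role, add them back by nearest gene, because distal peaks alone don't beat nearest-gene assignment of all peaks.
2. Combine DNase and FANTOM5 enhancers from across cell types, using ChIA-PET, FANTOM5 and DNase-correlation links. This is one of several top-performing combinations.
3. Leave each enhancer's edges where they are. Growing them to 1 kb catches more peaks, but in this workflow it loses performance far more often than it gains any.
4. Give each peak in a linked enhancer to its linked gene or genes.
5. Give every other distal peak to the gene with the closest start site. Verify that none remains unassigned, and record which route each took.
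6. Run Poly-Enrich on the combined assignments, correct for multiple testing, and examine the developmental terms.

Compared with assigning the same distal peaks purely by proximity, a top map improves recovery of known functions by around 0.2 in F1, a score combining precision and recall. The advantage holds across factors and cell lines, though NANOG's margin may be larger or smaller.

Step 5 probably works by recovering real regulation absent from the catalogs, but a simple effect of keeping more peaks hasn't been excluded. Treat the genes it adds as candidates, and base your developmental conclusions on the run that includes both the linked and the leftover peaks.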